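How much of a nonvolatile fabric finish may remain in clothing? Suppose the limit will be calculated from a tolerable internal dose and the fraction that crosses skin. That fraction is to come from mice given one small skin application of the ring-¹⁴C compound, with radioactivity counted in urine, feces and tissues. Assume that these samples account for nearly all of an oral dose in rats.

Absorbed carbon is retained, excreted or exhaled, so:

F = (tissues excluding dose site + excreta + expired label) / applied dose.

Permissible skin loading equals tolerable internal dose divided by F. Omitting an exhaled share s of absorbed label therefore inflates the limit by 1/(1 − s).

Rat data cannot set s to zero. With at least one nonvolatile, ring-labelled compound, mice exhale a few percent of an oral dose while rats exhale almost none. Treat s as unknown here, draw chamber air through two isopropanol traps and then two 1 N NaOH traps, and include their counts in F.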